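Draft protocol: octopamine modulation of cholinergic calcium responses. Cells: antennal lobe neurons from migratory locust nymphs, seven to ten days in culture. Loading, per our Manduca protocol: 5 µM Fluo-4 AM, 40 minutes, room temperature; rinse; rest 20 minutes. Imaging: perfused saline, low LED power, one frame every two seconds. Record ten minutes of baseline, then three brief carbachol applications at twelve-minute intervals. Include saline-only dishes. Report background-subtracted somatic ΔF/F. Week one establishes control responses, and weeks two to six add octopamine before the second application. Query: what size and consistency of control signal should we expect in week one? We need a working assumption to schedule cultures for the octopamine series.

Carbachol is a reasonable stimulus, since antennal lobe neurons receive cholinergic input and it activates both nicotinic and muscarinic receptors. Brief applications twelve minutes apart should limit desensitization. A frame every two seconds should capture somatic responses lasting several seconds, and low illumination makes bleaching a modest concern.

The less secure assumption is that loading conditions transfer from moth to locust. Fluo-4 AM must enter the cell, be cleaved by esterases and then remain in the cytosol. Cleavage and retention vary among preparations, and insect cells can export both the ester and the free anionic dye. The protocol contains nothing to slow export. Adding the rest, baseline and two intervals puts the first application about 30 minutes after rinsing and the third at about 54 minutes, which leaves time for substantial loss.

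Reporting ΔF/F compensates for moderate differences in dye content, but fails as the signal approaches cellular autofluorescence. Fluo-4 is dim at rest, so poor loading could also look like a healthy, quiet baseline. Saline-only dishes would reveal drift without showing whether the cells can still report calcium. Since octopamine always precedes the second application, fading responses could resemble inhibition or conceal enhancement.

No dependable amplitude can therefore be borrowed from Manduca. The prudent scheduling assumption is that control signals may be weak, uneven and declining, possibly to the point of being unusable. This is a credible risk, although its likelihood in these cultures is uncertain. Treat week one as a feasibility test, running the first dishes through the full timeline and ending with ionomycin in calcium-containing saline to check that responsive dye remains. Commit cultures to the octopamine series only once all three carbachol responses are reproducible, allowing a spare week or two to revise loading.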